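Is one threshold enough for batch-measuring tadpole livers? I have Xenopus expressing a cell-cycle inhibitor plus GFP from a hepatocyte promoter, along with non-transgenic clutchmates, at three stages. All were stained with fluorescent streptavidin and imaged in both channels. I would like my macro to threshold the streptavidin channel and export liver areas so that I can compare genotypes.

No threshold can recover liver that has stopped staining. Streptavidin detects endogenous biotin, and a transgene that disturbs hepatocytes can erase that signal in carriers alone. Your macro would call those livers tiny or absent. The evidence is from one zebrafish model, so inspect your overlays for GFP-positive, unstained tissue. Pick a stage with both signals and check that independent outlines of the same livers match closely. If they do, use GFP for carriers and streptavidin for clutchmates at every stage, confirming some late outlines anatomically. If they don't, measure sections.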